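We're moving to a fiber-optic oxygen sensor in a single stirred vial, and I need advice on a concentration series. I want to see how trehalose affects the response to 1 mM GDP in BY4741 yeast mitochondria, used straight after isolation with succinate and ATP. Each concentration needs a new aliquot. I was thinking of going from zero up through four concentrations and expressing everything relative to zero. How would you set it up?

Take your zero from later runs. A fresh preparation's first GDP response is roughly a doubling of respiration, and subsequent responses are only about a quarter above baseline. With your sequence, even inactive trehalose would seem to inhibit sharply at the lowest dose and then level off. Reading oxygen optically gives you no reason to expect otherwise, and randomizing would merely move the high point to another dose.

1. Record an untreated GDP run in a clean, inhibitor-free vial. Report it beside the curve, and exclude it from both the fit and the normalization.
2. Repeat vehicle-only GDP runs around 20 minutes apart until two consecutive responses match, continuing if they keep dropping.
3. Work through the concentrations with vehicle runs between them, noting the time since isolation for every run of the day. The lower response can remain steady for hours.
4. Make the last run a vehicle run, and check that it matches the other settled ones.

Set the mean stimulation in those stable vehicle runs to 100%, and plot your doses against that.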